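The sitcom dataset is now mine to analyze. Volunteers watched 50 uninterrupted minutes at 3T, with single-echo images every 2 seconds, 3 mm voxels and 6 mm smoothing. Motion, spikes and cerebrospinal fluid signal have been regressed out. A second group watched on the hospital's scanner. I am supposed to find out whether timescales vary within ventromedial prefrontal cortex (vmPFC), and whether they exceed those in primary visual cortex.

My instinct says that noisy voxels decorrelate quickly, making any long vmPFC estimate conservative. That assumes white noise. With this preprocessing I should expect the worst voxels to look slowest, perhaps because smoothing suppresses thermal noise and leaves breathing, movement and drift. That explanation is untested and labs disagree about the effect, so I need my own scatterplot of decay against signal quality.

For quality I will use tSNR, the temporal mean over the standard deviation, retrieving the mean from before denoising. For decay I will fit a·exp(−bt) + c to about 100 seconds of autocorrelation and solve for the 0.1 crossing, ln[a/(0.1 − c)]/b. Anything with c ≥ 0.1 gets flagged.

The deciding step is to regress decay on tSNR within each group, then correlate the residual maps between scanners. Agreement would show reproducible structure beyond tSNR, although anatomy could still produce it artifactually.

For the visual comparison, I will see whether vmPFC stays slower among voxels matched on tSNR. I will emphasize the ordering, since the seconds could easily double with another acquisition.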